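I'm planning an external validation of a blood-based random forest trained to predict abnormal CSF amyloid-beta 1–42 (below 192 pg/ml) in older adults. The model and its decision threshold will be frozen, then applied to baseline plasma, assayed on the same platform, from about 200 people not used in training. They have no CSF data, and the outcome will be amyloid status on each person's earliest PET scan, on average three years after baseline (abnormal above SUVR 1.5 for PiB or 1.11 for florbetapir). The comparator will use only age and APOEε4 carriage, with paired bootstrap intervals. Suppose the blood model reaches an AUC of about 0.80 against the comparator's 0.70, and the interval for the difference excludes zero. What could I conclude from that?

Let's follow the amyloid. As plaques form, soluble amyloid-beta 1–42 is retained in the brain and its CSF level falls. The model learns a plasma correlate of that fall, while PET detects the deposited fibrils. We therefore have two views of one process, which agree in roughly 85–90% of people.

Where could we lose someone along the way? CSF often turns abnormal first, and some people will convert during the three years. But accumulation is slow, with only a few percent of negatives converting annually, and the delay lets some CSF-positive people catch up on PET. The two tracer cutoffs may also sort a few borderline cases differently.

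Those labels then score both models in the same people. To manufacture a 0.10 gap, the discordant minority would have to favour the blood model strongly. More likely they blur both AUCs slightly, and conversion related to age and APOEε4 would help the comparator too.

We could therefore conclude that the frozen model generalises to new people and discriminates later PET amyloid status better than age and APOEε4 carriage, by about 0.10 within your interval. That is real, independent support for it as an amyloid marker. We should report 0.80 as performance against PET, and judge the frozen threshold separately by its sensitivity and specificity.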